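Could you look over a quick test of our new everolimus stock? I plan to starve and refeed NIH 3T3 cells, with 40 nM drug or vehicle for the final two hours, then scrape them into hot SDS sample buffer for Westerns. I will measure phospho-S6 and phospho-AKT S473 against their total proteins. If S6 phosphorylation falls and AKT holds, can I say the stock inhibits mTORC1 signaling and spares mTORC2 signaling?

Yes, you can. Assuming that everolimus leaves mTORC2 alone causes trouble in mTOR co-IPs from digitonin lysates of these cells, where Rictor recovery drops along with Raptor. You are measuring phosphorylation in whole SDS lysates, so complex recovery never enters your result, and the usual signaling expectation holds.

Run drug and vehicle on the same gel, divide each phospho-signal by its total protein, and express the treated value relative to refed vehicle. If phospho-S6 drops while phospho-AKT S473 holds, draw your conclusion as planned and put the stock into use.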